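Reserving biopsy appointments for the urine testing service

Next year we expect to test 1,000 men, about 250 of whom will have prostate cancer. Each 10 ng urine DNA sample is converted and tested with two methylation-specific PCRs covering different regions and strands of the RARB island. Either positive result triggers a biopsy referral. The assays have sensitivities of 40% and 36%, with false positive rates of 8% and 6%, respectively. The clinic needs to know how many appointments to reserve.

Most people would budget from the better assay alone and book 160 appointments. That will probably leave the clinic short, because the assays sample different scarce fragments and often flag different men.

1. Combine the sensitivities as p + q − pq, giving 61.6%. Independence is the starting point because each target drops out separately.
2. Retain 70% of the improvement over the better assay, since shared tumor shedding creates some extra overlap. This gives 40 + 0.7 × 21.6 ≈ 55%, or 138 of the 250 cancers.
3. Repeat for men without cancer, because their referrals also add up. Independence gives 13.5%, discounted to 11.9%, or 89 of 750.
4. Provisionally reserve about 230 appointments to cover both groups. Keep room for about 255, since full independence is plausible.
5. Check the first patient batches, because the 70% figure has limited support and some pairs add little. Divide the observed gain by the gain predicted under independence, separately for each group, and revise the bookings with those factors.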